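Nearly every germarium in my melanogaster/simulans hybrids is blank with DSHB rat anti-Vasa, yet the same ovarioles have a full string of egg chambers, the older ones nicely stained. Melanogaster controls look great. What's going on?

My best bet is that the germ cells are there and the stain is missing them. A germarium that has been empty for long can't supply an unbroken string of egg chambers, so don't score these as agametic yet. I'd consider three causes, in this order:

1. The antibody can't see the Vasa that's there. This monoclonal recognizes melanogaster Vasa but not simulans Vasa, and hybrids from melanogaster mothers can have only the simulans protein detectable until about stage 3. Older chambers and melanogaster controls therefore stain while occupied germaria look blank. Switch to a polyclonal that stains germaria of both parents, and image the hybrid germaria at higher gain, letting the older chambers saturate. The delay may not hold in every cross, so co-stain with both antibodies and look for germaria positive only with the polyclonal.

2. The germline was lost recently. Real loss is common in rescued hybrids and can increase with age, so you could be seeing the last chambers moving through. Expect shrunken germaria and missing youngest stages, and dissect younger females to catch the cells before they go.

3. The antibody isn't getting in. This is less likely when larger chambers stain, but it is a bulky IgM. Tease the ovarioles apart, permeabilize for an hour in 0.3% Triton, and use a secondary that recognizes rat IgM.

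The quickest check is the DAPI channel, if you have one. Look for a plump germarium containing clusters of round nuclei, with a stage 1 chamber budding off.

To settle it, stain hybrids and both parental species at about two and ten days old, after yeast feeding. Fix for 20 minutes in 4% formaldehyde, then incubate overnight at 4°C with both Vasa antibodies and mouse anti-Hts (DSHB 1B1, about 1:20). Use cross-adsorbed secondaries, since rat and mouse cross-react.

Round spectrosomes beside the cap cells and branched fusomes further along mean the early germline is present, whereas their absence, with follicle cell membranes still stained, means real loss. Redo any counts made with the monoclonal alone.

If Vasa stays unreliable, score by Hts and DAPI, adding Orb (DSHB 4H8) on a separate sample to confirm older cysts.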